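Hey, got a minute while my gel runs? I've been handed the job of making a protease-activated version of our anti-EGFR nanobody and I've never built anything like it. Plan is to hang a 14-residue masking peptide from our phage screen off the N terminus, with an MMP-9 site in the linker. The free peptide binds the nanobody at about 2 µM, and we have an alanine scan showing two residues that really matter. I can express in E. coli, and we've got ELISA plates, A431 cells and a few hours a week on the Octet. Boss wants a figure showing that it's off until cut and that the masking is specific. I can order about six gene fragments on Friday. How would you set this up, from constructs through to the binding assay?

Your 2 µM peptide is a reasonable mask, since tethering raises its local concentration and it should leave quickly once cut. I'd order the bare nanobody, cleavable fusions with roughly 20 and 35 residue Gly-Ser linkers, and three controls on the longer linker: an uncleavable site, both key mask residues changed to alanine, and a scrambled mask with those residues out of register. The scramble is your main specificity control, because even the double mutant may mask when tethered.

Use C-terminal His tags, express in the periplasm overnight at 20 °C, and purify by nickel and SEC. Check intact masses, because 5% clipping caps your masking at about 20-fold.

Digest 2 µM protein with 20 nM active MMP-9 at 37 °C for 2 to 16 hours in Tris-buffered saline with 10 mM calcium and no EDTA. Proenzyme needs APMA activation first. Include mock digests and confirm cutting on a Tricine gel.

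For the figure, coat EGFR at 1 µg/mL, titrate cut and uncut proteins threefold down from 1 µM, and detect with anti-His. You want at least a tenfold EC50 shift that cutting reverses, with the uncleavable version staying masked and the scramble binding like the parent. If those hold, some masking by the double mutant probably just reflects residual binding. Confirm on A431 cells on ice, and save the Octet for the winner. If masking is weak, try a tighter peptide from your screen.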